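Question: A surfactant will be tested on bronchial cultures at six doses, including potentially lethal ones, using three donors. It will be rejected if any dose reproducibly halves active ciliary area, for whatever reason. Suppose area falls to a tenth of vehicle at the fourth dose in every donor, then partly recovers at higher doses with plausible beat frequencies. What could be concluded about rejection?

Model answer: The apparent recovery is supported by two numbers drawn from one signal. A disturbance of that signal can affect both, so their agreement adds little. Largely dead airway tissue can show substantial area and frequency, possibly because debris moves. Fitting either curve would therefore require independent evidence of survival.

However, this decision needs no curve, only one dose that halves active area. Spurious motion would add activity, so it cannot explain away the fall at the fourth dose. Whether that fall reflects stopped cilia or dead cells is also irrelevant under the stated rule. The surfactant should be rejected on the videos as planned, with no further assays.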